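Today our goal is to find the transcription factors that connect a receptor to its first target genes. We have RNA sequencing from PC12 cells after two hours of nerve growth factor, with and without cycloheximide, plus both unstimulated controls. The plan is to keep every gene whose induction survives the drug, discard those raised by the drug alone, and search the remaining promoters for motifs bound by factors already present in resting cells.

Your motif search inherits every mistake in that gene set. Genes suppressed early by cycloheximide can rebound by two hours and pass both filters, so you could credit a newly synthesized factor with the first response. Before searching, repeat the four treatments at each gene's onset. Keep genes that retain over 80% of their linear increase from then onward. Set aside those losing 20–80% early as probably second phase, and search them separately. How common rebound is in these cells is uncertain, but comparing your early and late sets will tell you.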